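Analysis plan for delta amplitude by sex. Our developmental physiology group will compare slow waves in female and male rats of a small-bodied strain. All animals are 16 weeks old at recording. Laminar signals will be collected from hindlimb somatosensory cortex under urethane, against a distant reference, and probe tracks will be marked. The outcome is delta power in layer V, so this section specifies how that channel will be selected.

We will use the standard adult landmarks, expecting an abrupt reversal near 400 µm and selecting the contact with the largest negative wave as layer V. This rule fails in pups of about two weeks, whose weak middle-layer sinks leave the reversal near 750–900 µm and the largest negativity in layer VI. That displacement comes from synaptic immaturity and is unrelated to body size. At 16 weeks our rats are adults, so no age-specific recalibration is needed. Marked tracks will provide the routine anatomical check.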